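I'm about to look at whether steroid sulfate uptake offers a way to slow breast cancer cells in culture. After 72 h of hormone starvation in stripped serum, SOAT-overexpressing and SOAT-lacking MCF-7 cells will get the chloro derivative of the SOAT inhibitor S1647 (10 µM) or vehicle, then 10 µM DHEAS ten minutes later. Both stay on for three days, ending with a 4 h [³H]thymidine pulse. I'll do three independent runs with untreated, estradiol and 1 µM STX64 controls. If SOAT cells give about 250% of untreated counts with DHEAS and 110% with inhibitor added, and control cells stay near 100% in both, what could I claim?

My first question is whether 10 µM inhibitor could lower counts by damaging cells or interfering with thymidine uptake or DNA synthesis. Going from 250% to 110% would require a general reduction of about 56%. The SOAT-lacking cells receive the same compound for the same time and stay near 100%, where that effect would put them near 45%. Provided their counts are well above background, general toxicity is a poor explanation.

I then ask whether that comparison really cancels everything. The lines might differ in growth rate or labelling, but normalising each to its own untreated wells handles most of this, and estradiol shows whether both can respond to hormone. Toxicity confined to SOAT cells is possible, though landing almost exactly at baseline would be something of a coincidence.

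The remaining difference is that only the SOAT cells are being hormonally stimulated. A compound blocking steroid sulfatase or estrogen receptor signalling could also remove the increase while sparing baseline counts. It would need to block that second target almost completely, which is less economical than a SOAT inhibitor blocking a SOAT-dependent response. STX64 tests the need for sulfatase, but does not locate this compound's action. Adding inhibitor to the estradiol wells would check downstream signalling, and a short DHEAS uptake assay would confirm transport blockade directly.

I would claim that DHEAS stimulates DNA synthesis in a SOAT-dependent manner in these MCF-7 cells, and that the inhibitor removes about 93% of that increase, most likely by blocking uptake. That supports steroid sulfate uptake as a way to restrain DHEAS-driven proliferation in this overexpression model. I would want cell counts before claiming slower population growth, and would not yet extend the finding to cells with native SOAT levels.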